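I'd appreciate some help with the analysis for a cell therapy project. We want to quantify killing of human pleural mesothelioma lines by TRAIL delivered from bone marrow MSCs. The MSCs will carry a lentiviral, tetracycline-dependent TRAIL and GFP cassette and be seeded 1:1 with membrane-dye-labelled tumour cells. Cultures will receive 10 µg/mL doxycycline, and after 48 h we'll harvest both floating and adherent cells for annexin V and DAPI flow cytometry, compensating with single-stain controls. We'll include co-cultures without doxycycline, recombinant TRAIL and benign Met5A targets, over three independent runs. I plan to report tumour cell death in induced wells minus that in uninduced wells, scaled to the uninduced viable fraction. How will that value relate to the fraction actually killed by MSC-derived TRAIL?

Let's write the value as (induced death − uninduced death) / (1 − uninduced death). If background death is 10% and induced death is 55%, we get 50%. That is the fraction of otherwise surviving cells killed by whatever changes when we add doxycycline.

So we should ask whether doxycycline itself contributes. At 10 µg/mL, roughly 20 µM, it can inhibit mitochondrial translation and slow growth, and our uninduced wells don't control for that. But we are scoring annexin V and DAPI at 48 h, and substantial death generally needs higher doses or longer exposure. If the drug alone killed 5%, a true 50% would read as 52.5%. It would need to kill tens of percent to change our reading of a strong response, which is unlikely, though a few points could matter in a nearly resistant line.

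Next, we might have leaky TRAIL expression without doxycycline, in which case we'd subtract some real killing. A reasonably tight cassette makes that small, and GFP and death in the uninduced wells will warn us if it isn't.

Finally, are we counting the right cells? The dye and GFP separate targets from MSCs, and collecting floaters keeps most dead cells in the sample. We'll lose some that have fragmented completely, while survivors keep dividing, so we may underestimate a little. We should keep the scatter gate wide enough to include shrunken cells.

We can therefore expect the value to be a good approximation of the fraction killed by induced, MSC-derived TRAIL, with modest errors in either direction, and we can report it as planned. It includes any sensitisation to TRAIL under these culture conditions. If a line shows only a small effect, wells with untransduced MSCs plus doxycycline will tell us whether those few points belong to the drug.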